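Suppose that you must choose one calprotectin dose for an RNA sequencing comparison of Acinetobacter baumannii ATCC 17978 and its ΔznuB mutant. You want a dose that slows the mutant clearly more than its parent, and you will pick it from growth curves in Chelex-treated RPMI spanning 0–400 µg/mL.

**What could spoil the choice?** If manganese and zinc are both scarce, the parent grows poorly too. The mutant's extra sensitivity is concealed, so no dose looks suitable.

**How should the curves be run?** Supply 25 µM manganese and omit zinc. Normalize growth at 10–12 hours to each strain's calprotectin-free wells in that medium.

**When can you commit to sequencing?** Findings vary among labs, so first verify that manganese separates your strains and that 25 µM zinc reunites them. Then take the dose with the clearest separation in the manganese-only series.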